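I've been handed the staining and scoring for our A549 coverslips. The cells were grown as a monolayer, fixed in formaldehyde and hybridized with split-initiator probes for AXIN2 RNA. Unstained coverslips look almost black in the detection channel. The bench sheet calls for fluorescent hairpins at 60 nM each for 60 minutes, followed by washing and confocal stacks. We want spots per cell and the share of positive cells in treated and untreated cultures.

Do I have any reason to change the hairpin concentration? It becomes a concern when hybridization chain reaction runs overnight, as it often must to outshine the autofluorescence of paraffin sections. Over that many hours, 60 nM can give nonspecific signal, probably from surplus hairpins sticking or polymerizing on their own. That is when I would try 6 nM and keep the long incubation.

But this sheet says 60 minutes. That is ordinary digital HCR, within the usual window of 45 to 90 minutes, and these dark cells give me no reason to extend it. Diluting tenfold for such a short reaction would just risk losing real spots. I'll follow the sheet.

First, I'll work out the mix. For five coverslips at 100 µL each, 60 nM × 500 µL ÷ 3,000 nM gives 10 µL of each of the two hairpin stocks, plus 480 µL of amplification buffer.

Next, I'll heat the hairpins in separate tubes at 95 °C for 90 seconds and let them cool in a drawer for half an hour while the cells sit in buffer. I'll combine them, apply the mix and time one hour at room temperature in the dark. My routine no-probe coverslip will go through with the others.

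Then I'll wash promptly in 5× SSC with 0.1% Tween 20, stain the nuclei and mount. Both cultures will be imaged with identical settings.

Finally, I'll segment the cells, detect spots in three dimensions and inspect a few fields to see that the detections match what is visible. I'll use one positivity cutoff for both cultures, checked against the control and the images. If strongly expressing cells have merged spots, I'll report integrated intensity. Otherwise, the spot counts and positive fractions can go out as requested.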